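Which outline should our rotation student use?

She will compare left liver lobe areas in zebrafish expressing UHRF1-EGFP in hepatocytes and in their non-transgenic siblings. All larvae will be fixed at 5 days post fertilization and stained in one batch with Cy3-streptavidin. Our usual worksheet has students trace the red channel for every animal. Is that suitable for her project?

Yes. The trouble with this line comes in older larvae: by day 7, transgenic livers can lose their streptavidin signal while sibling livers retain it, and EGFP then becomes the outline to use for transgenics. Your student is fixing everything on day 5. At that age both genotypes stain, and red and green tracings of a transgenic lobe give comparable areas, so changing channels would gain her nothing. Have her follow the worksheet and trace Cy3 in both groups.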